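One piece of a protein often does two jobs, and removing it cancels both. Today's reading offered an example. Swapping tyrosines for phenylalanines in a bacterial kinase's tail should mimic the unphosphorylated state, yet can mimic the phosphorylated one, probably by breaking a contact between subunits. Leaving the tail alone and disabling catalysis gives a better guide.

I should ask of any edit what else depended on the part that's gone.

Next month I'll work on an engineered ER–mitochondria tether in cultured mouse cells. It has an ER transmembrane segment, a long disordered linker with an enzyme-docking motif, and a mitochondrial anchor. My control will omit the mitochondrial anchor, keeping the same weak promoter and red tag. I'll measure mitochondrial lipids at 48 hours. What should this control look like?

My anchor corresponds to those tyrosines. Its advertised job is attachment, but it might also keep the linker from misbehaving. I've no reason to expect a reversed answer, as with the kinase. My risk is exaggeration: a control that no longer presents the enzyme properly would make proximity to mitochondria look indispensable.

The precedent is yeast Ist2, which ties the ER to the plasma membrane. Deprived of its plasma membrane anchor, it can end up misplaced and apparently aggregated, even without a strong promoter. A substitute anchor corrects this, hinting that the disordered tail must be tied down twice. Other labs report mixed results, so for my tether either smooth ER or puncta remains possible.

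I'll image the control and its parent against an ER marker before collecting lipids. If faint signal or stray puncta keep appearing, I'll leave out most of the linker and attach the docking motif, with a short spacer, to an established ER resident. That proposal is untested even for Ist2, so I'll need to see both a nuclear ring and enzyme recruitment.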